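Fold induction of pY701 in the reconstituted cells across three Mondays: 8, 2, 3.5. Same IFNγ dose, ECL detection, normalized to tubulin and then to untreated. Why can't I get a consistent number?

My best bet is that you're dividing by a number you can't measure. Untreated cells should have almost no pY701, so that lane is mostly background. A stimulated signal of 80 over a baseline of 10, 40 or 23 gives your three results with no change in the response. Go back to unsaturated images and see which lane is moving, comparing against any sample common to all three blots. If stimulated bands are consistently strong and untreated ones barely visible, the experiment is probably fine.

If there is a real basal band that varies, suspect STAT1 expression, especially if you reconstitute by transient transfection. Excess STAT1 and the transfection itself can both raise basal phosphorylation, and tubulin corrects for neither. Reprobe for total STAT1. If it varies, use less plasmid and a fixed interval after transfection, or make a stable pool sorted for near-endogenous expression.

ECL adds its own error, because tubulin and stimulated pY701 saturate easily. Run a twofold dilution series of stimulated lysate on a digital imager and load within the linear range, often 5 to 15 µg. Mondays also make me wonder about weekend overgrowth, so seed counted cells from subconfluent cultures at a fixed interval beforehand. Use single-use IFNγ aliquots, time the stimulation exactly (15 to 30 minutes is usual), and lyse on ice with fresh phosphatase inhibitors.

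The quickest test is to rerun all six lysates on one gel, if you still have them. If the stimulated lanes agree, the problem was the measurement. If they differ in step with total STAT1, it's expression, and if they differ despite equal STAT1, look at culture conditions and cytokine.

From now on, report pY701 over total STAT1, relative to an aliquoted stimulated reference lysate run on every gel, and plot untreated and treated values for each experiment. If that remains noisy, switch to two-color fluorescent detection or phospho-flow, which also shows what fraction of cells respond.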